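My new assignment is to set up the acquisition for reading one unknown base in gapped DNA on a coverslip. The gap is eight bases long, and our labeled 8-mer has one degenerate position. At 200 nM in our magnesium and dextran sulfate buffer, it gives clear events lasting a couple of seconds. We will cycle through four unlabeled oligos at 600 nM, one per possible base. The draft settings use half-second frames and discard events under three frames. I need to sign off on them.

Those settings were chosen for the probe alone. They would carry over if competitors merely made events rarer, but a matching oligo at 600 nM may also make them much briefer, toehold or no toehold. Many would fall below our cutoff and be mistaken for blocked sites.

Before approving anything, I will use a known target and record at 100 ms, provided the signal allows it. The correct competitor and a singly mismatched one each get a series at 0, 100, 300 and 600 nM. For every condition I want an event rate and a fitted mean dwell, weighted by population if there are two components. Fitting 1/τ = 1/τ₀ + kC over concentration C will help me choose frames comfortably shorter than the briefest mean dwell. A probe-only repeat at the end checks that targets remain.

I will then take the concentration with the best matched-to-mismatched contrast and identify each well-sampled molecule by whichever competitor leaves the fewest localizations.

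Experience elsewhere is mixed, which is another reason for this pilot. If dwell does not move, simple blocking will do.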